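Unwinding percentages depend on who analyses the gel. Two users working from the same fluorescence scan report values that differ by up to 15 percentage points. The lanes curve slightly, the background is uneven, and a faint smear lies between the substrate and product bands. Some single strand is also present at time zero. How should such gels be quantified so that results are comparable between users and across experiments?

Use one written procedure based on lane profiles, with fixed boundaries and a time-zero correction. Most of the disagreement probably comes from background subtraction and who counts the smear as product.

1. Analyse the original, unsaturated 16-bit scan in Fiji, ImageQuant or Image Lab.
2. Trace each lane along its curve at a constant width that includes the whole band.
3. Subtract background identically, for example with a baseline joining empty regions above the substrate and below the product. Small rolling-ball radii remove real smear.
4. Define substrate, smear and product zones from intact and boiled controls on each gel.
5. Calculate F as product divided by the sum of all three zones. Report the smear fraction separately, since it may represent intermediates or dissociation during the run.
6. Report percentage unwound as 100 × (F − F0)/(1 − F0), where F0 is the time-zero fraction. Include a no-enzyme lane incubated to the end to reveal spontaneous melting.

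Have both users analyse a few gels blind, ideally including known mixtures of fork and free strand. Agreement within about 3 to 5 points is a reasonable target. If they still differ, compare their zones and baselines, then script those steps.

Across experiments, include the same reference reaction on every gel. If F0 exceeds about 10%, reanneal or gel-purify the substrate. For persistent smearing, stop with SDS and proteinase K and run the gel cooler.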